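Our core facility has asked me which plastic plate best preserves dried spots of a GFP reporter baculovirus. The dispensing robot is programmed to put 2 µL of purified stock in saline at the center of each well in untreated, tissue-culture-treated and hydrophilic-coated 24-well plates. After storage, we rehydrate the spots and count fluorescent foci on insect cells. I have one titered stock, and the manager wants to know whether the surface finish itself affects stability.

The robot guarantees equal doses, but these finishes wet differently. A 2 µL drop covers about 12 mm² at a contact angle of 20° and 2.5 mm² at 100°. Virus dried at more infectious units per wetted area lasts longer, so untreated plastic could win simply by making drops bead. Smaller drops would keep that ratio, and merely recording footprints would leave the bias in place. Since the question concerns the finish itself, I need to match density.

1. I will photograph 2 µL saline drops beside a scale on each clean surface and measure their areas.
2. I will calculate density as concentration × volume / wetted area. The area of the well floor does not enter into it.
3. I will choose one density several logs above detection. Ideally, the robot will spread the same dose and volume over equal marked areas, with no retraction or escape. Otherwise, I will set concentration = target density × footprint / drop volume. For 10⁴ units/mm², footprints of 2.5 and 12 mm² need 12,500 and 60,000 units/µL. I must then report the unequal doses and drying times.
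4. I will add a tenfold lower density on every finish.
5. At fixed temperature and humidity, I will sample from deposition until foci disappear. I will fit log titer against log time, omitting time zero and allowing curvature, and report when each curve crosses one common detection limit, with confidence intervals.
6. I will plot log survival time against log density. One curve would point to density, while gaps at matched density would suggest another effect of the finish.

Support for this comes from glass and coated glass, and density has not been fully separated from drying speed. I will therefore check on one plastic that doubling both dose and area leaves survival about the same.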